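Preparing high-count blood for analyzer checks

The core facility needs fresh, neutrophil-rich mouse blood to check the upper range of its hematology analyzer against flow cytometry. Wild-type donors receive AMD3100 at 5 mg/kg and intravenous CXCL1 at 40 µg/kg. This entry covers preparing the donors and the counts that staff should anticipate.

Both drugs enter the same donor, which makes timing critical.

1. Administer AMD3100, then CXCL1 20 minutes afterward. This spacing has been tolerated, whereas simultaneous dosing can swiftly kill even wild-type mice.
2. Confirm tolerance in a few donors first, because evidence is limited and laboratories report mixed outcomes. Observe continuously after CXCL1 under agreed humane endpoints, and stop for distress.
3. Plan dilutions for a 10- to 14-fold rise. The responses approximately add, giving at most about double the count from one drug.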